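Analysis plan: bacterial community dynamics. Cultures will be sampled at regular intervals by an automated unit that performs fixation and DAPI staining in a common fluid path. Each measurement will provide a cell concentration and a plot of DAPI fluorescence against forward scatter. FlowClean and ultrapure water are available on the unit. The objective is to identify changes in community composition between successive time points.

Between samples, the entire path will receive 1% FlowClean (one part to 99 parts ultrapure water), then two ultrapure water rinses. Neat and 10% solutions are excluded because they can deform fingerprints, and neat cleaner scarcely outperforms water. We anticipate 1–4% carryover, calculated as 100 × cell concentration in a processed blank / concentration in the preceding sample. Populations at a few percent of their previous concentration will be flagged. Because supporting evidence is limited, we will first verify each organism's fingerprint against manual preparation and water-only washing.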